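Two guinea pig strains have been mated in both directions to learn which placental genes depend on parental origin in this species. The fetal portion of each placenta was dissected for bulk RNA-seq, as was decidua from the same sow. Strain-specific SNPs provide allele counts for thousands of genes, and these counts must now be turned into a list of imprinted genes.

Suppose adhering maternal cells supply a fraction f of a biallelic gene's transcripts. Its maternal share is f + (1 − f)/2 = (1 + f)/2 in either cross. Its bias, one strain's share when maternally inherited minus its share when paternally inherited, therefore equals f.

Now f = c × s, where c is overall contamination and s is expression in the adhering cells relative to the sample. We measure only r, the corresponding ratio for bulk decidua. Fitting bias ≈ c × r on biallelic genes and subtracting leaves c × (s − r).

That remainder vanishes for most genes. However, the adhering cells come from the thin layer touching invasive trophoblast, whose specialized transcripts are diluted in bulk decidua. With c = 0.05, s = 14 and r = 1, a false bias of 0.65 survives.

So subtract, then localize every novel maternal candidate by in situ hybridization. Signal in bordering maternal cells makes its bulk ratio uninterpretable, even if trophoblast also stains. Leave it unresolved until cultured trophoblast or genotype-verified fetal cells show the bias.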